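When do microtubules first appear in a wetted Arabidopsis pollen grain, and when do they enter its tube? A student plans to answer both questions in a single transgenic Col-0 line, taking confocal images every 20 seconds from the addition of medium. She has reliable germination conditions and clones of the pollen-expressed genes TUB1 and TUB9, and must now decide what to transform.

Each pixel records bound label plus free label, so filament contrast is roughly bound signal divided by surrounding signal. Raising both equally leaves that ratio unchanged. Tagged tubulins give little contrast in Arabidopsis grains, even natively expressed in their own mutants. Poor incorporation or abundant soluble protein could explain this, but neither is proven. EB1 also fails, which suggests labelling the polymer's sides instead.

Accordingly, express the N-terminally tagged MAP4 microtubule-binding domain as LAT52::mCherry-MBD, which marks grains and tubes. Choose moderate expression to preserve germination, growth and fertility. Because labs' findings vary, verify both stages against wild-type anti-β-tubulin staining.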